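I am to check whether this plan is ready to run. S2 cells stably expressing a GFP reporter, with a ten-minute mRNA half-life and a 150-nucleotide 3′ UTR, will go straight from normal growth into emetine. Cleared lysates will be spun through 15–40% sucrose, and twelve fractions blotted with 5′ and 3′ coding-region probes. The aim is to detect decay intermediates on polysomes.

My first thought is whether the gel can separate fragments from intact RNA, but that is chiefly trouble with long UTRs, and ours is short.

What bothers me more is that input continues right up to sampling. A pool that is always being refilled stays rich in new arrivals, while molecules on their way out make up very little of it. For us that means a heavy full-length band, with fragments visible perhaps only on long exposures. I could easily report no cotranslational decay when it is happening.

So the plan needs a transcription block, lasting about one half-life, ahead of the emetine. I dislike losing signal, but ten minutes should cost only about half the intact RNA, and what remains will be richer in intermediates. I won't need a nuclease knockdown or a new construct.

I'll add actinomycin D to 5 µg/mL at twenty minutes before harvest, and emetine to 100 µg/mL at ten, with no wash between. Since the best gap may differ for our reporter, I'll also run a five-minute gap and the original treatment. Provided the absorbance profiles agree, I'll take forward the one with the best fragment-to-full-length ratio and a usable signal.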